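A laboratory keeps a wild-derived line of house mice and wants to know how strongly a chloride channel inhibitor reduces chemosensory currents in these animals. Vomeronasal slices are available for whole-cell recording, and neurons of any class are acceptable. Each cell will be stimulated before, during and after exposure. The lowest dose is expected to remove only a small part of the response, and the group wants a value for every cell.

A response of amplitude A that is inhibited by a fraction b changes by bA. For that change to exceed the recording noise σ threefold, A must exceed 3σ/b. With 1 pA of noise and 20% inhibition, this sets a floor of 15 pA, even before biological variation.

The convenient stimulus, 1:100 urine, supplies only a few picoamperes at −70 mV in laboratory mice. Its many responders do not raise A in any one cell. In contrast, 10 nM estradiol disulfate (E1050) can supply around 500 pA, giving a 100 pA change. The group should therefore screen apical neurons with focal 5 s pulses of E1050, expecting most to be silent.

Trial variation then dominates. They should measure its coefficient of variation in vehicle, choose n pulses per condition so that CV × √(2/n) is below 0.07, calculate b = 1 − I(drug)/I(control), and verify washout.

The large currents are known from a small sample of mutant laboratory mice. Pilot recordings must establish whether this line has responders with similarly large, stable currents.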